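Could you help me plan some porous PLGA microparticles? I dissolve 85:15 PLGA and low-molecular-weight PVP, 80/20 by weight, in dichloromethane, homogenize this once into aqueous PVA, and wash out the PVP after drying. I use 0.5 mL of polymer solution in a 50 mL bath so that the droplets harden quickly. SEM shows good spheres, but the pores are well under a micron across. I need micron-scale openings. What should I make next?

Double the polymer solution to 1.0 mL and keep the bath at 50 mL. Pore size peaks in a narrow range of oil-to-water ratios. For an 80/20 blend, expect submicron pores at your present 1% v/v, micron-scale pores at 2–2.5%, and small pores or none from 3%. Your target is therefore 1.0–1.25 mL, and 1.5 mL is already too much.

Water dissolves roughly 1–1.5% dichloromethane by volume. Staying under that limit for quick hardening seems sensible, but the useful range lies somewhat above it. Fast hardening may trap PVP domains while they are tiny, and slow hardening may let PVP escape, although this explanation is untested.

1. Dissolve 160 mg PLGA and 40 mg PVP per milliliter of dichloromethane solution. Ideally, use 0.6 dL/g PLGA and PVP of about 3.5 kDa.
2. Inject 1.0 mL into 50 mL of 0.5% w/v PVA and homogenize for one minute at 10,000–13,000 rpm.
3. Make companion batches with 0.75, 1.25 and 1.5 mL, changing nothing else.
4. Evaporate overnight at room temperature, freeze-dry, wash out the PVP, and sieve between 40 and 100 µm.
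5. Measure pores on several particles per batch by SEM, and confirm PVP removal by FTIR.

The companion batches matter because the evidence for this range is limited. Repeat them whenever you change polymer grade, concentration, mixing or evaporation.

If you then want larger pores, stay at 2% and raise the PVP share. Expect several microns at 70/30 and ten or more at 40/60. You can open them further with 0.5–3 minutes in 0.25 M sodium hydroxide and ethanol (30/70 v/v), followed by fiftyfold dilution in water. Five minutes can destroy the cores. Do not count on etching to save your existing particles, whose pores will probably remain mostly submicron.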